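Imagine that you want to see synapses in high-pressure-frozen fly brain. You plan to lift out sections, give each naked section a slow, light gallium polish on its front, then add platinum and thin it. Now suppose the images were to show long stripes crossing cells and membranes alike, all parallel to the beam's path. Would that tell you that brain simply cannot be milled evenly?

Try a whole new sequence before blaming the brain: cap the top with organometallic platinum, polish at 1 nA, then coat the face. Those stripes are curtains. In Arabidopsis root lift-outs, light polishing without a cap leaves too many, while this combination gives an intact coat and very few.

Success varies by lab, and brain is a different tissue, so test it. On one grid, polish half your sections at 1 nA before capping and half after, finish them identically, and judge them blind. If the ones capped first are cleaner, switch.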